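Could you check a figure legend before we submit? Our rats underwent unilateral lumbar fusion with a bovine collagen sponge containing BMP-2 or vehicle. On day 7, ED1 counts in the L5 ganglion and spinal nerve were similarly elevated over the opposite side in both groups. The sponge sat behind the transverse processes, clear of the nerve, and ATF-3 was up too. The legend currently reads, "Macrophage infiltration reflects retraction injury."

Change it to, "Macrophages increased in both implanted groups, with no detectable added BMP-2 effect. The vehicle-soaked sponge likely contributed, but this design cannot separate it from surgery."

A soaked sponge can attract macrophages to neural tissue it appears to lie clear of. Surgery without one can raise ATF-3 equally while attracting fewer, so that stain does not establish retraction as the cause. Evidence here is sparse. To test your material, operate identically without implanting anything, then subtract those rats' day 7 ED1 density from the vehicle group's.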